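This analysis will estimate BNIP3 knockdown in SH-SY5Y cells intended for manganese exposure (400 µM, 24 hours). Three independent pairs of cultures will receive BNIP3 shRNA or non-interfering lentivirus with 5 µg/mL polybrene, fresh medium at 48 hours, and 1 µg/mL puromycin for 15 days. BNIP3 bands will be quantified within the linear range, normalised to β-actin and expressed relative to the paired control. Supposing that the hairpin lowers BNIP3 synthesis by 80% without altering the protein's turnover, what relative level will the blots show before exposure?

I begin with the balance between synthesis and removal. At steady state, protein abundance equals the synthesis rate divided by the loss rate constant, so cutting synthesis to 20% with unchanged turnover leaves 20% of the protein. About seventeen days separate transduction from measurement. BNIP3 turns over far faster than that, and division dilutes the original pool further, so leftover protein should be negligible.

If the result nevertheless came out wrong with tidy controls, I would suspect that transduction and selection had shifted this stress-responsive protein in both arms, which the paired control would not reveal. But both cultures receive virus, polybrene and puromycin, and a shared proportional shift cancels in the ratio. Even doubling the baseline would leave it at 0.2. Only a difference between arms matters, such as one being crowded enough to induce BNIP3 through hypoxia. Moving the ratio to 0.4 would take a twofold imbalance, which is unlikely across three pairs harvested at similar density.

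I also wonder about untransduced survivors, since they would express BNIP3 normally. If they made up a tenth of the culture, the ratio would be 0.28. After fifteen days at a customary puromycin dose for this line, I expect far fewer than that.

I therefore expect the blots to show actin-normalised BNIP3 at about 0.2 of the paired control, an 80% knockdown, before manganese exposure.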